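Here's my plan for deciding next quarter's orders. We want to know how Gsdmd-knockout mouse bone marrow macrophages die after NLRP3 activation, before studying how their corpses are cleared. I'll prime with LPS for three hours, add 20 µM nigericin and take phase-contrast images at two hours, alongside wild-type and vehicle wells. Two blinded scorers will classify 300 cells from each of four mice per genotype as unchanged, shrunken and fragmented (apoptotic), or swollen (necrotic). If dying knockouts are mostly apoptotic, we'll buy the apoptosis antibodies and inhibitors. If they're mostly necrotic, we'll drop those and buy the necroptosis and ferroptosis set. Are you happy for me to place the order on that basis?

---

Four mice per genotype, blinded scorers and 300 cells each should make sampling error and scorer bias small. The priming and nigericin dose should activate NLRP3 strongly, and vehicle wells cover death from handling. What I need to know is whether appearance at two hours identifies the pathway that started the death.

Without gasdermin D, the cells still assemble ASC specks and activate caspase-1. Caspase-1 can cleave Bid and engage the mitochondrial pathway, while ASC recruits caspase-8, and both routes lead to caspase-3. So I expect apoptotic machinery to be responsible. The scoring categories, however, assume ordinary apoptosis, where cells remain shrunken with intact membranes for hours. Here the caspase activation is abrupt and strong, in cells whose ion gradients and mitochondria are also being disturbed by an ionophore. Caspase-3 can cleave gasdermin E as well, though lysis needn't depend on that. The shrunken stage could be brief, with many cells already ballooned by two hours.

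That means the apoptotic and necrotic classes could simply be earlier and later stages of one process. Wild-type wells won't resolve this, because pyroptotic and secondarily necrotic corpses can look much alike. Both scorers could agree perfectly on a swollen majority, and the rule would discard the relevant reagents. Necroptosis is also a poor fallback, since active caspase-8 restrains it, and nothing here particularly suggests ferroptosis.

I wouldn't order on that rule. I'm fairly confident the death will be driven by apoptotic caspases, and I see a substantial risk that it will look necrotic at your chosen time. First image the same fields every five to ten minutes from nigericin addition, with a caspase-3/7 reporter and a membrane-impermeant dye. If caspase activity precedes dye entry, buy the apoptosis set however swollen the cells end up. That interval will also tell you how long intact corpses are available for clearance.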